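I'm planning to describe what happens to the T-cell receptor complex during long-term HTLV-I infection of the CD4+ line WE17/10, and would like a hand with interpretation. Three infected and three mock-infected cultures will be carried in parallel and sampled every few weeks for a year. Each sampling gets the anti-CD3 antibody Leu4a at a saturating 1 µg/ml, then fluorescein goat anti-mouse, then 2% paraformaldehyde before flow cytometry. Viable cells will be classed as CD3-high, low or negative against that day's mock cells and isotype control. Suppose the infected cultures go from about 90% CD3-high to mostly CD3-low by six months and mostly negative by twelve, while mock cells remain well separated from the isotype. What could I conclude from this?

You could conclude that long-term HTLV-I infection of WE17/10 cultures leads to progressive loss of surface CD3, passing through a mostly low stage to a mostly undetectable one. Because CD3 and the T-cell receptor reach the surface as an assembled complex, this indicates loss of the surface receptor complex.

Staining will vary somewhat over a year, but that cannot reasonably explain this pattern. Each infected sample is classified against mock cells stained on the same day with the same reagents, and the primary antibody is saturating. A weak secondary or a change in the cytometer would dim the mock cells too. Their continued clear separation from the isotype shows that the assay still detects CD3 when the infected cells have become negative. The parallel mocks also show that time in culture alone does not cause the loss.

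Plot the high, low and negative fractions over time for each of the three cultures, alongside the mocks. These describe the population, so they leave open whether individual cells gradually lose the receptor or cells with less of it outgrow the rest. To find where expression fails, the natural next step is to measure CD3 and TCR chain transcripts and intracellular protein at each stage.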